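A score can climb merely because the thing it is divided by has dropped. Today's reading gave me an example. Cell lines are screened for uptake of reporter particles with different coats, and scores are divided by that of a supposedly universal coat, VSV-G. Some lines resist it while admitting others, probably because only its route is blocked, so their scores balloon.

The general point is that a yardstick has biology of its own, and needs measuring against something outside the sample.

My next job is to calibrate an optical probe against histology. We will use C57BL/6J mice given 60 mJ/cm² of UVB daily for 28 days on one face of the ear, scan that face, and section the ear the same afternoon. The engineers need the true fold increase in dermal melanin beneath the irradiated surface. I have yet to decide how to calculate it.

I could divide by the unlit face of each section, but that face would be my VSV-G, a standard trusted without being tested. The irradiated face would be the test coat. Here the standard is known to slip: shaded dermis ends up with less melanin than normal, while the sum across faces stays close to normal. My "true" increase would be too large, and an accurate probe would seem to under-read.

The screen can use one dependable cell line as its anchor. My anchor has to be other mice, because the treatment itself disturbs the reference. I'll include matched shams in the same staining batch and measure dermal melanin area per millimetre of ear. The calibration value will be the irradiated face over the same anatomical face in shams, with the shaded face and the sum, also relative to shams, reported beside it.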